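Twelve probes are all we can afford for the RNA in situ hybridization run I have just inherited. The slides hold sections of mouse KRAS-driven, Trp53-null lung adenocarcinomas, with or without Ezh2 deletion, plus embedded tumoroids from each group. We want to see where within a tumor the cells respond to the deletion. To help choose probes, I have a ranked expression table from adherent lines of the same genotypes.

Taking the top of that table could buy me a set of blank slides. Adherent null cells turn on Hox genes, but these tumors and tumoroids generally do not. Null tumoroids preserve H3K27me3 over Hox and other master-regulator promoters, and detecting RNA by microscopy will not change that biology.

I will spend most probes on lung-lineage candidates, starting with Foxp2. To choose the rest, I need genotype contrasts calculated separately for tumoroids and sorted tumor cells. I want genes raised in both (log fold change above 0.5, FDR below 0.05) whose tumoroid H3K27me3 peaks drop twofold or more.

Two slots go to a housekeeping probe and a negative control. One goes to a Hox gene, with a pellet of adherent null cells to show that the probe works. The pattern rests on one mouse model, so this also checks it in our hands. Background-level spots in both genotypes will be scored as unexpressed, without a ratio. To identify deleted regions, I will stain adjacent sections for EZH2 and H3K27me3.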